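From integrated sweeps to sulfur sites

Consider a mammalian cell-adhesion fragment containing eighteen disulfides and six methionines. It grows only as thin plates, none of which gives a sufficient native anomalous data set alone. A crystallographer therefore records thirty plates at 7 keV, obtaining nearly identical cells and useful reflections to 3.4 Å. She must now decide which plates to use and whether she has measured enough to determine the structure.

Neither decision should rest on a conventional merge. Small scaling errors survive averaging and can swamp a 1% anomalous difference, making sound crystals seem useless after AIMLESS. First combine all thirty unmerged, consistently indexed data sets in phenix.scale_and_merge, leaving Friedel pairs unaveraged. Its local scaling and anomalous weighting may turn a failed site search into a successful one. If the signal stays weak, collect more, remembering that even sixtyfold multiplicity can fall short and a few hundred is safer. The advantage is not widely established, so check it by searching for sites with both merges.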